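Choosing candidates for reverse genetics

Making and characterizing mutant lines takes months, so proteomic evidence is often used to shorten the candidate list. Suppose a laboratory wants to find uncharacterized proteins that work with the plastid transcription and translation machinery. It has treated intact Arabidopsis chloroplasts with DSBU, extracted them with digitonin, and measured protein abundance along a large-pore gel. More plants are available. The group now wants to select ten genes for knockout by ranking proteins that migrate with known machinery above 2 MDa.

The ranking can include only proteins that were extracted, and this is the weak point of the existing profiles. Prior cross-linking leaves chloroplasts largely resistant to digitonin, possibly because it ties the crowded thylakoid proteins together. Dodecyl maltoside yields little above 2 MDa, and Triton X-100 helps only partly. The profiles should be repeated with SDS, relying on covalent links to preserve associations.

1. Suspend chloroplasts at 0.3 µg chlorophyll per µL and react them with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature. Prepare a control lacking DSBU.
2. Add an equal volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. The resulting 1% SDS is the decisive change.
3. Leave the mixture for 20 minutes at room temperature and centrifuge it for two minutes at 20,000 × g.
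4. Apply the equivalent of 20 µg chlorophyll to a large-pore gradient gel without Coomassie. In the cathode buffer, substitute 0.1% SDS for the dye.
5. Raise the voltage from 0 to 100 V over 45 minutes, and then to 460 V over 18 hours.
6. Slice and analyze the lanes. Assess summed iBAQ and cross-link counts in the target slices, since staining can understate recovery. If necessary, vary DSBU between 0.5 and 5 mM while holding SDS constant.
7. Confirm that established subunits cluster. Then rank candidates whose high-mass signal tracks those subunits and depends on DSBU, favoring those with interprotein links. A candidate without links remains possible.

Ranking should follow the observed positions of known subunits, because SDS-treated assemblies can run at several times their familiar mass. The procedure rests on limited Arabidopsis work and improves recovery without demonstrating native structure or activity. A parallel digitonin lane lets the laboratory verify the gain before ordering seed.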